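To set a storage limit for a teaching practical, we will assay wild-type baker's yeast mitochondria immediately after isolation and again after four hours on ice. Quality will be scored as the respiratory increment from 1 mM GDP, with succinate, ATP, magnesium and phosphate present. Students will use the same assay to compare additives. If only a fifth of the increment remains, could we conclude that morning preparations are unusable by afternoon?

The proposal makes the earliest reading the standard for all that follow. Two points cannot distinguish continuing decay from a brief initial state followed by a long stable one, and an exceptional starting value makes sound material look spoiled.

Your starting value is likely to be exceptional. GDP can lift respiration about 2.3-fold on the first run, yet only about 1.25-fold within half an hour, a level that can last beyond five hours. Loss of ADP bound to nucleoside diphosphate kinase has been suggested as the reason, but not tested. Retaining a fifth is thus compatible with a usable stock, which you would be throwing away.

List the first trace separately, and base the storage limit on the plateau. Beginning 15–30 minutes later, repeat controls until two consecutive increments agree within normal repeatability, then follow that level into the afternoon. To check a weak response, add 1 mM ADP after GDP, which should bring respiration to about twice baseline. On class days, have the demonstrator run the first trace and confirm the plateau before students compare anything.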